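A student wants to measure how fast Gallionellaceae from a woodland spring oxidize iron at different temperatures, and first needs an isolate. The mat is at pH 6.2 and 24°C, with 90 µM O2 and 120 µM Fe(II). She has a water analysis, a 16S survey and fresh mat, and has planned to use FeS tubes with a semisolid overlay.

**1. Will her tubes favor the organisms whose rates she wants?**

Probably not. Their growth band receives several times less oxygen and Fe(II) than the mat, and agarose may feed heterotrophs. Simply switching to liquid lets cells sink with their oxides onto FeS, where oxygen is nearly zero.

**2. What should she build?**

She needs an FeS-free shelf for cells to land on. She should set 1–2 mL of 0.5% agarose medium in a 10 mL tube. With the tube tilted 45°, she sets 0.5–0.8 mL of autoclaved 1:1 FeS suspension and medium, containing 1.3% agarose, on one side, leaving some base exposed. She adds 4 mL of liquid medium matching the spring's major ions, pH and alkalinity, with air above.

**3. What must she check before measuring rates?**

Uninoculated tubes should approach 90 µM O2 and 120 µM Fe(II) at the shelf. Otherwise, she should adjust plug size or liquid depth. After purification by repeated dilution, she should compare her isolate with the survey, because this lightly tested method can miss the dominant lineage.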